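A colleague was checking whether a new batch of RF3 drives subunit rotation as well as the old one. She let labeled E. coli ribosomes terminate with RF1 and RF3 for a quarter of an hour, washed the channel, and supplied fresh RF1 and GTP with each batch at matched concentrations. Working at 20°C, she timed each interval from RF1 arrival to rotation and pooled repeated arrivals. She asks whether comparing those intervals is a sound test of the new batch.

Compare the mean intervals at matched RF3 concentrations, just as she proposes. Include a subsaturating concentration, since saturation can hide a lower fraction of active protein. For a full titration, fit each batch to τ = (K + [RF3]) / (k0·K + k3·[RF3]), where K is the RF3 dissociation constant and k0 and k3 are the rotation rates without and with RF3 bound. Estimate uncertainty across independent channels.

Pooling would be a concern if some arrivals were on ribosomes still carrying peptidyl-tRNA. At 20°C those ribosomes can wait about half a minute for an activation step that RF3 does not accelerate, and their long intervals would obscure a difference between batches. Hers had a quarter of an hour to terminate before the measurement began, so they were already activated. Nor is she using the intervals to predict how long a first termination takes.

Her analysis is sound as it stands. If the batches agree within the laboratory's usual tolerance, she can put the new one into use.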